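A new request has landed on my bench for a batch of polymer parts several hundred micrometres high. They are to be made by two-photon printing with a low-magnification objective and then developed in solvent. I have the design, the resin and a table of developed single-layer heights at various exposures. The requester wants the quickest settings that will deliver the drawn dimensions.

The table tells me which exposures survive, but it cannot tell me how far apart to put layers. Those heights could mislead me by a factor of about five. Layers that overlap on paper may meet only through poorly cured edges, leaving squat, crooked or missing parts after development. Both the factor and that explanation have narrow support, so I need stacks of my own.

I will write blocks at the part's height, with its line spacing and substrate treatment, across several viable powers and speeds. Layer separation will run from near the tabulated height to less than a tenth of it. After ordinary development, side images will give me survival, shape and the fraction of design height reached.

My choice will be the widest separation that gives sound, correctly sized blocks every time. Failures call for closer layers, because boosting power or lingering longer is unlikely to mend them. Excess height in a sound block suggests overcuring. Any time saving must then come from faster scanning, which I will verify on a real part imaged before and after the solvent.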